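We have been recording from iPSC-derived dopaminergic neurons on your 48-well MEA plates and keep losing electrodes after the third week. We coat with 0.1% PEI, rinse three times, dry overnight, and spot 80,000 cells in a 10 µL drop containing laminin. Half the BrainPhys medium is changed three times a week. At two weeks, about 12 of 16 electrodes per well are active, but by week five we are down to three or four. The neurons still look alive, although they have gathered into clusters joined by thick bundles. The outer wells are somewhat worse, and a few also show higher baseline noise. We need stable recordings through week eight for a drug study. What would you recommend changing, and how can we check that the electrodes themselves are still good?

The likeliest cause is clustering, which pulls living neurons off the electrodes as the laminin degrades. I would add human astrocytes at plating, about one per five neurons, and supplement the medium with 1 µg/mL laminin at every feed. If the clusters keep growing, check a sister culture for Ki67. Dividing progenitors can be curbed with 10 µM DAPT for the first week.

Check the coating too. Make the PEI fresh in borate buffer at pH 8.4, coat for an hour, and rinse four times with water before drying. Let the spots attach for an hour without drying out, and always feed slowly against the wall.

The outer wells probably also suffer from evaporation. Compare their volume or osmolality with central wells, and keep any humidity reservoirs filled.

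To test the electrodes, top up the noisy wells, clean and dry the external contacts, and reseat the plate. Then compare noise and, if available, impedance with an unused plate containing the same medium. Silent, bare electrodes with normal noise point to clustering. Abnormal readings that persist after enzymatically clearing a spare well suggest damage or a contact fault, so send those to technical support.

Existing clusters rarely spread again, so replate with and without astrocytes and compare at week five. If coverage still falls, mature the neurons off the plate and transfer them three weeks before dosing.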